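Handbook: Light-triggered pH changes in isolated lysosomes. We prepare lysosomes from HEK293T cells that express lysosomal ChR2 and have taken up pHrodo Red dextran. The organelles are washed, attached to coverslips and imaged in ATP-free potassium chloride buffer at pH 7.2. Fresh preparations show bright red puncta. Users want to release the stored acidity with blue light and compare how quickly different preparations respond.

The usual approach is to open ChR2 and expect protons to run out, and its flaw is that it ignores V-ATPase. In intact cells with an active pump, ChR2 can make the lumen more acidic. These organelles, however, are washed and held without ATP, so the pump has no fuel. The simple expectation applies, and ChR2 is a suitable tool.

1. Prepare opsin-free lysosomes alongside each batch, with the same dye loading. They reveal how much fading comes from bleaching and spontaneous leakage.
2. Image promptly, at a consistent time after isolation. The stored gradient gradually runs down, and an older preparation has less acidity left to release.
3. Protect the coverslips from blue light while finding a field. Stray exposure can open the channel before recording starts.
4. Record a baseline in the red channel. This supplies the reference brightness and shows any existing drift.
5. Stimulate at 488 nm while continuing to image pHrodo. Use the lowest power that produces a clear response, to limit photodamage. Expect dimming, since this dye loses fluorescence as pH rises.
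6. Give the opsin-free sample identical illumination. Only fading beyond that control should be attributed to ChR2.
7. Subtract background and calculate F/F0, where F0 is the mean background-subtracted signal before stimulation. This allows comparison of organelles holding different amounts of dye.
8. Compare the initial slopes after subtracting the control slope. Treat each independent preparation as one replicate, since organelles from the same isolation share their handling history.
9. Report the extra dimming as light-induced alkalinisation of isolated lysosomes, and state the buffer. Calibrate against known pH standards if you need pH units, because fluorescence is not linear with pH.

Response speed will depend on channel abundance and the remaining gradient, so set the recording length with a first coverslip from your own batch.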